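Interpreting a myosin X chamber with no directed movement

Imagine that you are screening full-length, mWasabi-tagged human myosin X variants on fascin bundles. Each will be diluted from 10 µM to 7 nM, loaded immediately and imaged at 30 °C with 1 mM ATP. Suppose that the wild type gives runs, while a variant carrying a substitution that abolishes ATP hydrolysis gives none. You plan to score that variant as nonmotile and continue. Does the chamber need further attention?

No troubleshooting is needed for this variant.

An expectation of no runs deserves challenge when it rests on weak coiled-coil affinity, a presumed rapid dimer breakup or autoinhibition. Catalytically normal, full-length human myosin X walks under these conditions despite all three arguments, so it should always get its turn on the microscope.

Here the expectation rests on the loss of ATP hydrolysis. Repeated directed steps require each head to bind ATP, split it and release the products. A motor that cannot complete this cycle cannot walk, regardless of how many of its molecules are paired. A stronger stock, quicker loading or an added leucine zipper would leave that defect untouched. Runs by the wild type would also show that the tracks, buffer and optics are adequate.

Apply your normal scoring criteria, and do not count stationary spots or brief landings as runs. Enter the variant as nonmotile, keep its movies as a negative reference, and go on to the next sample.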